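A chromatin biologist might naturally assume that finding the protein MPP8 means finding HUSH, the silencing complex it belongs to. Yet MPP8 also sits on DNA with another partner, and can accumulate while HUSH departs.

Similarly, the dye QUMA-1 reports four-stranded RNA in human cells, but in fixed malaria parasites much of its glow comes from DNA. Both tools include more than their names promise.

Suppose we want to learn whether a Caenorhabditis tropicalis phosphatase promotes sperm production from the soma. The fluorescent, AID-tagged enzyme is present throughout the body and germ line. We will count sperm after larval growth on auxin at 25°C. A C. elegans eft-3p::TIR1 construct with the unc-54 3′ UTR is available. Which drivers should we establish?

The borrowed construct is our dye, carried into a new species, and germ cells are the possible unintended target. Their own need for the enzyme could be reported as somatic control.

In C. elegans, this nominally somatic driver can remove much of a germline target, probably because TIR1 is weakly expressed there. Findings are inconsistent between labs, and only measurement can settle the matter in another species. Establish a germline-only driver and separate gut and sheath drivers. For each, and for eft-3p if used, quantify germ-cell fluorescence during sperm production, above untagged background and against tagged animals lacking TIR1. Somatic action requires fewer sperm despite preserved germline enzyme, and gains support if verified germline depletion is harmless.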